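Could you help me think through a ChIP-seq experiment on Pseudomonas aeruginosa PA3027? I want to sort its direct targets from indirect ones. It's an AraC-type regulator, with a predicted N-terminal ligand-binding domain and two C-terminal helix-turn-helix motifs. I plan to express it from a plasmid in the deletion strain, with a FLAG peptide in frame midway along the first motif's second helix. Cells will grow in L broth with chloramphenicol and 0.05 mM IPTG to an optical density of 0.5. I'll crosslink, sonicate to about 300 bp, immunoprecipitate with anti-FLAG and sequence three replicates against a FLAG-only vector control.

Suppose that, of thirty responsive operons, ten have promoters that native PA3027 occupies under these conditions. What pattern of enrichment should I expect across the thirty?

The second helix of a helix-turn-helix is the recognition helix, which sits in the major groove and reads the bases, and that is where your FLAG goes. A terminal tag is often tolerated, but eight mostly charged residues inserted midway will almost certainly break this helix or displace its DNA contacts. The second motif is unlikely to rescue binding, because the two fold into one domain and the first usually supplies much of the specificity. Your deletion strain also has no native PA3027 to recruit the tagged protein as a dimer partner.

So expect essentially no specific enrichment over the vector control at any of the thirty promoters. The ten direct targets would look like the twenty indirect ones in all three replicates, even if the protein immunoprecipitates well.

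Move FLAG to a terminus on a short flexible linker, ideally trying both ends. Before sequencing, confirm that the fusion restores regulation of a few responsive operons in the deletion strain at 0.05 mM IPTG. A functional fusion should give peaks at roughly those ten promoters.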